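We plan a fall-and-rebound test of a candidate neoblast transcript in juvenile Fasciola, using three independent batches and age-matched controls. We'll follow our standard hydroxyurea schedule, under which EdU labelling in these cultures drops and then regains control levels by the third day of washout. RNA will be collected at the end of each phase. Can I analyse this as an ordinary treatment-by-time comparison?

Developmental drift is the common worry, but your age-matched controls cover it.

Expecting rebound can mislead when prolonged treatment disables the responding cells, much as removing inhibition from mouse hypothalamic neurons can eventually kill them, probably by overexcitation. In flukes, seven days of 25 mM hydroxyurea leaves labelled nuclei scarce three days after washout, despite renewed growth, so neoblast transcripts should stay low.

That problem requires proliferation to remain suppressed. Under your exact schedule it returns by harvest, which is the condition for requiring rebound.

So yes, proceed. Analyse log expression with batch as a block, test the treatment-by-time interaction, and advance the candidate if it falls and then recovers relative to controls.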